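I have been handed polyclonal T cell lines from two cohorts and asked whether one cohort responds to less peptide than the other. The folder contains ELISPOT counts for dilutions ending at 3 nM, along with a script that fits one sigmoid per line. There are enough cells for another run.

What would that script see? Its EC50 follows the commonest responders, but these lines are mixtures. A small, very avid subset would just leave a tail, possibly running below my last dilution. I need new plates reaching roughly 10 pM. My comparison between cohorts, fixed beforehand, will be the weakest dose that still yields double the blank count. I could fool myself if one cohort simply makes more spots, so I will also compare blanks and normalise each curve to its top. I will only believe a tail that is still there afterwards.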